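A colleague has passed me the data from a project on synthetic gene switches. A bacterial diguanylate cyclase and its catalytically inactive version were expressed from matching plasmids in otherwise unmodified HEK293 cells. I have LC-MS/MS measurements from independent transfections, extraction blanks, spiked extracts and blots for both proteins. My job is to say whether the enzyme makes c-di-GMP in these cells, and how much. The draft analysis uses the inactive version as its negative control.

I will keep the inactive version as the negative control and run the analysis as drafted. That means checking expression, blanks and spike recovery, converting peak areas to amounts, normalizing to total protein and comparing the constructs across transfections. Any nondetect will be reported as below the stated limit.

When would this control mislead me? In a bacterium stripped of its annotated cyclases, overlooked sources such as partly translated pseudogenes can maintain a sizeable pool. A dead cyclase can lower that pool beyond detection, so the cells look emptier than they would with vector alone. The support is narrow and not every lab sees it. Anyone using such a host should check by measuring an empty-vector strain.

These are human cells, though, and they have no native diguanylate cyclases of this family or known c-di-GMP pool. The inactive protein has nothing of that kind to suppress, so it cannot inflate the difference by lowering the background. I can attribute c-di-GMP above the control to catalysis by the introduced enzyme and write up the amount.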